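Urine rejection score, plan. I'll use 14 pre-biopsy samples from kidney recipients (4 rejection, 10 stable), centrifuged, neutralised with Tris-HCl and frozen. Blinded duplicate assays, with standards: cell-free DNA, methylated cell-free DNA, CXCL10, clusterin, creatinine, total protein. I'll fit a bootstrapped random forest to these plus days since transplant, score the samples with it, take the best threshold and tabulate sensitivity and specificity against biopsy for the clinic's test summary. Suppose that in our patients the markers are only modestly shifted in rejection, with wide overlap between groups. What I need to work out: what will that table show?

A DNA fragment or CXCL10 molecule faces nucleases or proteases in the bladder and while awaiting processing. Centrifugation removes cells, neutralisation limits acid damage and freezing largely halts decay. Losses would need to differ between groups to create a false signal, which is unlikely with uniform, blinded handling.

Once measured, however, each molecule helps form a seven-variable fingerprint of its sample, and the forest is scored on fingerprints it has already learned. Each sample enters about 65% of the bootstrapped trees, and fully grown trees return its known label. A rejection sample therefore gets roughly 65% or more rejection votes, and a stable sample roughly 35% or fewer, even if the markers are pure noise. Choosing the best threshold then exploits that gap.

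The table will most likely show 100% sensitivity (4/4) and 100% specificity (10/10), or very nearly, despite the wide overlap. This reflects memorisation, and performance in new patients will be much poorer, so it should not enter the clinic's summary. Leave-one-patient-out validation, with the threshold chosen inside each fold, would give an exploratory estimate, but with four rejections each miss moves sensitivity by 25 points. Clinical figures require a locked model and threshold tested in a larger, independent cohort.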